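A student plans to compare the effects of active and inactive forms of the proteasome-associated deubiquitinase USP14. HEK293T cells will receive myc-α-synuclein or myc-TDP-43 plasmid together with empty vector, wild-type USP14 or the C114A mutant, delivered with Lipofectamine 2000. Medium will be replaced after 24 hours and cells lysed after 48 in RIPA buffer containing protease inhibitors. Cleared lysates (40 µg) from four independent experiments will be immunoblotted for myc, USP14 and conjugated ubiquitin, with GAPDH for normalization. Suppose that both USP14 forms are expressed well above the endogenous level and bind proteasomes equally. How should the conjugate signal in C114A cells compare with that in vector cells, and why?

Let's start at the proteasome, where USP14 binds, becomes activated and removes ubiquitin from incoming substrates. C114A lacks the catalytic cysteine but still binds both the proteasome and ubiquitin. Expressed in excess, it displaces endogenous USP14, so we get proteasomes carrying a protein that holds chains without cutting them. RPN11 and UCHL5 still work, but chain removal and substrate handling should be less efficient.

Could an increase depend on our loading the cells with α-synuclein or TDP-43? That burden might affect its size, but the vector cells receive the same substrate plasmid, and the ubiquitin blot sums conjugates on thousands of cellular proteins. For the myc protein to create the whole effect, it would have to dominate that smear or bring proteasomes close to saturation. Neither is likely after 48 hours, and the mutant's mechanism needs no aggregation. We would only need a condition without the myc plasmid to make a formal claim about unburdened cells.

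We might also lose signal during lysis, because ordinary protease inhibitors don't fully block deubiquitinases and clearing removes insoluble material. To erase the difference, we would have to lose most of the extra conjugates. Bulk conjugates are abundant and readily seen in cold RIPA lysates, so some attenuation is more plausible than disappearance. Adding N-ethylmaleimide would help preserve them.

We should therefore expect a stronger high-molecular-weight conjugate smear, relative to GAPDH, in C114A cells than in vector cells, with either myc substrate. The reason is dominant-negative occupation of the proteasome by an enzyme that cannot deubiquitinate. Wild-type USP14 should stay near or below the vector level, and since both forms bind equally, their difference points to lost catalysis. The myc proteins themselves need not rise along with the bulk conjugates.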